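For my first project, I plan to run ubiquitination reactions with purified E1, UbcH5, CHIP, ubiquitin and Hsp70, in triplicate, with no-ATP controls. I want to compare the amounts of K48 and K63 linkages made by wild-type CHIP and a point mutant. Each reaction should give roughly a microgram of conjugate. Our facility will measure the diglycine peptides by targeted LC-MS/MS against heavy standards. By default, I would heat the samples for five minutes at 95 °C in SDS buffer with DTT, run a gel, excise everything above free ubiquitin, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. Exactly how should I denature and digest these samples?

I need the K48 and K63 linkages to reach the instrument as diglycine peptides, with comparable recovery for wild-type and mutant CHIP. Heating in SDS and DTT stops the reaction and releases thioester-bound ubiquitin from E1 and UbcH5, but leaves isopeptide bonds intact. Heat aggregation is a small concern for a microgram of soluble protein in excess SDS.

On the gel, the smallest species with a linkage is diubiquitin, at about 17 kDa, so cutting everything above free ubiquitin, up to the well, retains the chains. That includes unanchored chains and those on CHIP itself, which suits me because I am comparing all the linkages made.

Alkylation could create a false signal, since two carbamidomethyl groups on lysine match the mass of diglycine. That is chiefly a problem with warm iodoacetamide, and chloroacetamide at room temperature largely avoids it. With no urea present, carbamylation is not a concern.

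Digestion deserves more thought because folded ubiquitin resists trypsin, and heavy peptides cannot correct for material left uncut or trapped in the gel. However, overnight in-gel digestion after SDS denaturation is well established for ubiquitin chains, and I am comparing each peptide with itself across identically handled samples, so ordinary losses should largely cancel. Trypsin does not appreciably cut at the modified lysine, so both signature peptides survive. Even if only a tenth of my conjugate is ubiquitin, I have about 12 picomoles, and a linkage present at 1% gives roughly 100 femtomoles before losses, enough for targeted detection.

I see little risk that my default will distort the comparison, so I will keep it. I will heat for five minutes at 95 °C in SDS buffer with DTT, run and excise the gel, alkylate with chloroacetamide at room temperature, and digest overnight with trypsin at pH 8 and 37 °C, with the facility's usual extraction and addition of standards.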